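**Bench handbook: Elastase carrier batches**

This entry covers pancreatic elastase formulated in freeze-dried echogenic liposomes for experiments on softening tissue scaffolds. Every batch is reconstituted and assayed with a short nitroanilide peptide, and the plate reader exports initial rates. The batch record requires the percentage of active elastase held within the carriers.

Measure loading as the activity that withstands alpha-1 antitrypsin.

1. Assay intact carriers with and without an excess of this protein, which blocks only exposed elastase. The peptide may penetrate the carriers, so gain on lysis can understate loading.
2. Record **100 × resistant rate/untreated rate**. Do not reject persistent activity, because it represents the cargo.
3. Repeat with detergent added first. Resistance should almost vanish, confirming shielding.
4. Check whether lysis alone increases activity, allowing for detergent effects on free elastase. If so, the ratio may underestimate loading. This approach comes from tPA, where reports conflict.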